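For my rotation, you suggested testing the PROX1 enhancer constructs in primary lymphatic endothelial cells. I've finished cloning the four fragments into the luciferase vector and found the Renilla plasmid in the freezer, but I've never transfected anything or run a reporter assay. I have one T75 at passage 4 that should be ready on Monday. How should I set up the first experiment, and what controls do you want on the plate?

Start with a small delivery pilot, because these cells lipofect poorly. On Monday, nucleofect about 500,000 cells with 2 µg GFP plasmid using the endothelial program, and another batch with 2 µg SV40 or CMV firefly plus 100 ng Renilla. Keep the rest growing.

Without an electroporator, try Lipofectamine 3000 (100 ng DNA per 24-well, rinsed off at 4 h). Innate DNA sensing may suppress expression, so test with and without the TBK1/IKKε inhibitor MRT67307 (5 µM), added with the complexes, replenished after rinsing and removed at 24 h. It could alter enhancer activity, so confirm hits without it.

Plate in coated 24-wells and read at 24 to 48 h (48 h with inhibitor). Once Renilla is well above background (ideally a hundredfold), run these in triplicate with endotoxin-free DNA:

- Test each of the four fragments.
- Use the empty minimal-promoter vector as baseline.
- Include the strong firefly plasmid as a positive control.
- Leave untransfected wells for background.

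Add Renilla to every transfection, express firefly/Renilla relative to identically treated empty vector, and repeat on three separate days.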